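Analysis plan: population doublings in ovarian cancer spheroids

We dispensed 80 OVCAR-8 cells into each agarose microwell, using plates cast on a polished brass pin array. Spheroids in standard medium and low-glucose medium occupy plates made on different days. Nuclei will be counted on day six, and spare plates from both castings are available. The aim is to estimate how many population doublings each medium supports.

Calculate doublings as log2(final count / measured starting count), treating 80 as the upper bound on the start. Withdrawing even polished pins can roughen non-adhesive agarose enough to hold back a tenth to half of the cells, mostly for days. That loss would masquerade as slow growth and could differ between castings.

Seed spare wells from each casting, count the cells delivered, and image from rim to bottom at the defined starting time. Subtract cells outside the aggregate to obtain each baseline. The loss range is poorly established, so it will not serve as a correction factor.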